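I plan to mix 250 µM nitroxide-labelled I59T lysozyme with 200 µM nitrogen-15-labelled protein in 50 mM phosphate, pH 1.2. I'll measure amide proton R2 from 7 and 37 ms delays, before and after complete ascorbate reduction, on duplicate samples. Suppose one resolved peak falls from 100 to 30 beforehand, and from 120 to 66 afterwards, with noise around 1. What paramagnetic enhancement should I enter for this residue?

Let's start with what the peak heights tell us. Each is a starting amplitude multiplied by a decay, so taking the ratio within one condition removes the amplitude, including any dilution on adding ascorbate. The delays differ by 0.030 s. Before reduction, we have ln(100/30)/0.030, or 40.1 s⁻¹. Afterwards, we have ln(120/66)/0.030, or 19.9 s⁻¹. The lower first point before reduction makes sense, because paramagnetic relaxation is already acting during the first delay and the transfer periods.

Should we worry about having only two points? They cannot reveal a non-exponential decay, but they fully determine a single exponential, which is the normal expectation for a resolved peak with rapidly exchanging encounters. Modulation by the amide-to-alpha proton coupling is the same at matched delays in both conditions and cancels in the subtraction. We would be in trouble if the late point approached the noise, but our weakest signal is 30 times that level. Propagating the four intensity errors gives about 1.3 s⁻¹, so a full curve should mainly refine the precision.

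Could anything besides the electron give us this difference? If the nitroxide had no effect, both decays would retain the same fraction, whereas we see 30% and 55%. For reduction to mimic that, it would have to halve the intrinsic rate by changing viscosity, aggregation or conformational exchange. A few millimolar ascorbate in this strongly acidic solution should change the pH and viscosity very little, and unchanged peak positions would be a simple check on the protein's state. Nothing given suggests an effect anywhere near that size.

We therefore subtract 19.9 from 40.1 and enter a paramagnetic enhancement of about 20 s⁻¹, or 20.2 ± 1.3 s⁻¹ with the uncertainty from spectral noise. That is the observed value at 250 µM spin-labelled protein, and it needs no rescaling for the mixing ratio.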